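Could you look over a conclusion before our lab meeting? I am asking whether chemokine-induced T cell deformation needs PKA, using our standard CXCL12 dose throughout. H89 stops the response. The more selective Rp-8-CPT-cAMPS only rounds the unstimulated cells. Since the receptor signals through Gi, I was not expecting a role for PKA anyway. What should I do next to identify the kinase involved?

Keep PKA as a candidate, and make your next experiment a chemokine dilution series. Your selective drug competes with cAMP, so its effect on resting cells may vanish once stimulation supplies more competitor. Gi signaling does not exclude that. In the CEM line, cAMP goes up within seconds of CXCL12 exposure, and calcium accounts for at least some of the increase.

Hold the antagonist steady and include one third and one quarter of your standard dose. If you use both coated and soluble ligand, dilute each separately. Where vehicle-treated cells still deform convincingly, ask whether the drug reduces the five-minute change in roundness relative to drug alone.

Then film cAMP and PKA reporters, taking a frame every ten seconds, and try an hour of 20 µM cell-permeant Ht31 alongside its inactive control. You can claim a PKA contribution when activation comes first, dilution reveals inhibition, and Ht31 blocks too. Show both chemokine doses.

Direct evidence for competition is lacking, so watch the PKA reporter under antagonist at your standard dose. Start hunting other kinases if it stays off while the cells deform.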